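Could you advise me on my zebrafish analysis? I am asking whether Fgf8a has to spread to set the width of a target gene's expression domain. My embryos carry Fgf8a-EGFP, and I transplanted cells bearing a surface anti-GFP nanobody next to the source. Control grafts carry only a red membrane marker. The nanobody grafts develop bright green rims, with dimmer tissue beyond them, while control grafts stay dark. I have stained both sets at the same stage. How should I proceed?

Keep your nanobody grafts and run the comparison you intended. Measure domain width along the same axis in both sets, blind to graft type, and compare embryos with similar graft sizes and positions. A narrower domain would support a need for spread. Nanobody traps can mislead when a tagged ligand escapes capture, leaving a normal pattern that says nothing about dispersal. That is when I would build a sink from the ligand's receptor. Your green rims and the dimmer tissue beyond already show capture and depletion, so you need no new construct.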